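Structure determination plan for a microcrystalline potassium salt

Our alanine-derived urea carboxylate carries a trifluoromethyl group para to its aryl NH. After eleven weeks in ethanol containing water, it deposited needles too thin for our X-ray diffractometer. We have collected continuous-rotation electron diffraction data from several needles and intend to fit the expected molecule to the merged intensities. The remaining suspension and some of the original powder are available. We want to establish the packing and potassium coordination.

The eleven weeks in wet ethanol matter, because a basic salt with NH para to CF₃ can have that group converted to carboxylic acid during such a wait. Electron diffraction refinements often have high residuals and rely on restraints, so fitting the expected molecule could easily preserve the wrong substituent. Support for the conversion is scant and no rate is known. We will therefore establish composition directly.

First, we will separate the needles from their liquor and wash them. Needles, liquor and original powder will each undergo high-resolution negative electrospray mass spectrometry. A decrease of 23.998 Da marks replacement of CF₃ by COOH. The needles' spectrum will carry most weight, since solid and solution may differ. If material permits, fluorine NMR will test for loss of the signal around −60 ppm.

Second, we will calculate a difference potential map with the terminal atoms removed. A carboxyl carbon should be planar, with two maxima roughly 123° apart. CF₃ should give three maxima roughly 106° apart, or an annulus. Reference distances are 1.21 and 1.31 Å for acid, 1.25 Å for carboxylate and 1.33 Å for C–F, although our precision may make shape more useful than length. The aryl–carbon distance, near 1.49 Å either way, will not be used.

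Third, we will build the supported model. Carboxyl oxygens will be refined unrestrained if the data allow. We will assess protonation from the map, distances and O···O contacts of 2.5–2.7 Å, then recount potassium ions and update the formula, since hydrolysis generates acid. Two restrained CF₃ orientations will require evidence of fluorine, and a mixture will require both species in the needles.

Acceptance will depend on a featureless map, plausible displacement parameters, charge neutrality and a matching mass. If conversion is found, we will report the product under its own identity, attempt quicker growth of fresh parent in dry solvent, and retest stored solutions of related salts.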